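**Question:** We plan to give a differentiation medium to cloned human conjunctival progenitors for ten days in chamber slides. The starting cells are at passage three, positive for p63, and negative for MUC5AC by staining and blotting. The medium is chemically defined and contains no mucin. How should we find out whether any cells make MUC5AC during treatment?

**Best answer:** Staining is the obvious choice, but it infers manufacture from what a cell holds, and holdings can be high merely because little leaves. Lymph nodes can contain extra T cells during a suppressed response, for instance, probably because their exit is delayed.

Conjunctival explant outgrowths pose such a problem. They can stain and secrete after MUC5AC mRNA and most full-size protein have gone, possibly by drawing on old stock. Showing continued production there means tracking transcript, large protein, storage and release against fresh donor cells.

To mislead you, however, there would have to be mucin predating your treatment. Your cells start negative and the medium supplies none, so whatever appears was made within those ten days. Fix on day 10, immunostain for MUC5AC alongside untreated wells and your ordinary antibody controls, and count the positive cells.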